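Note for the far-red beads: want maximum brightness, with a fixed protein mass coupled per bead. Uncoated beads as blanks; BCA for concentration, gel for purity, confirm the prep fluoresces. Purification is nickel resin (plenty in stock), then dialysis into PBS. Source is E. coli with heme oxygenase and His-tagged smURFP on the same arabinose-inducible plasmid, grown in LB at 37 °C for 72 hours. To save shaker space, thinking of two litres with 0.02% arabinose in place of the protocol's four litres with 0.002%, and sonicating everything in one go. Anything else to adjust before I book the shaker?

BCA registers protein mass, the gel shows whether that mass is the right polypeptide, and a glowing prep shows that at least some of it fluoresces. With a fixed mass on each bead, brightness depends on the fraction that fluoresces, which none of these establishes. smURFP does not form its own chromophore. It must attach biliverdin, which heme oxygenase makes from the cell's limited heme supply. Empty protein binds nickel, runs at practically the same position on a gel and takes up the same room on a bead.

The proposed change assumes that biliverdin will keep pace with stronger induction. Having both genes under arabinose control should raise the oxygenase too, but more enzyme does not guarantee more heme. Tenfold more arabinose therefore risks a good yield of protein with a smaller share carrying chromophore. The 72 hours help with slow attachment, but cannot be relied on to make up a shortage. You could pass every listed check and still make dimmer beads, and uncoated blanks would not tell you.

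The other steps are less worrying. Resin is plentiful, so capacity should not limit recovery, and dialysis will not remove covalently attached biliverdin. Sonicating in one batch is reasonable with ordinary pulsing on ice. Halving the culture volume costs total protein, but should not reduce brightness per milligram at the same fill per flask.

Book the shaker for two litres, but keep the arabinose at 0.002%, accepting roughly half the protocol's yield. Before coupling, take an absorbance spectrum of the dialysed protein and use the peak near 642 nm, the extinction coefficient and your BCA value to estimate chromophore per protein. If loading is around one biliverdin per dimer or better, go ahead and couple. If it is well below that, incubate the prep with excess biliverdin until fluorescence stops rising, then dialyse away the free pigment before it goes on the beads.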